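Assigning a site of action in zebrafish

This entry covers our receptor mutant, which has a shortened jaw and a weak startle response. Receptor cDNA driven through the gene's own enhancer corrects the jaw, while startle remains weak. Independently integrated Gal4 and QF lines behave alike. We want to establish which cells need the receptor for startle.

1. Measure startle in wild-type larvae carrying each driver alone, at rescue copy number, against noncarrier siblings. The shared enhancer fragment could impair startle while sparing the jaw, whatever the activator or site.

2. Compare rescued mutants with these carriers, because a driver's own defect can hide rescue.

3. Rescue with a harmless, overlapping driver from another locus, omitting the fragment. Recovery points to that driver's cells.

4. Consider missing cells only afterward. Evidence for such interference is limited and comes from flies, so these controls must settle it in fish.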